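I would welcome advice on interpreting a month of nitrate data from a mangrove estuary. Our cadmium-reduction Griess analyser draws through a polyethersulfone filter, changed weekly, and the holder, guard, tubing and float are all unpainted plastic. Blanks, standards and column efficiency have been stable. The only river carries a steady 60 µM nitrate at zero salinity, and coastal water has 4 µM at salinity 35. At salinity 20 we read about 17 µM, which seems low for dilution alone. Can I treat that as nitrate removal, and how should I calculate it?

Yes, go ahead with an ordinary mixing analysis. Griess analysers can read falsely low in brackish water when copper parts or paint at the intake leach into the sample, probably because Cu(I) destroys the diazonium intermediate. Your intake and float are bare plastic, so that source is absent, and ordinary ambient copper is too dilute to be a likely problem. You need no redesign or special interference tests.

1. Apply your usual quality control, dropping readings taken during servicing or poor flow. Cadmium reduction measures nitrate plus nitrite, so make sure the river and coastal values represent the same quantity.
2. Pair each reading with salinity at the time the water was drawn, allowing for the analyser's processing delay.
3. Calculate the concentration expected from mixing alone. With your end members, this is 60 + (4 − 60) × S/35 in µM, where S is salinity. At salinity 20, it is 28 µM.
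4. Subtract the observed value from the expected one. Your deficit is 11 µM, or about 39% of the expected concentration.
5. Repeat across the record and plot nitrate against salinity with the mixing line. A consistent sag below the line indicates net removal.
6. Recalculate using the plausible high and low values of each end member, and include analytical uncertainty. Report the deficit where it exceeds that range.
7. Continue your weekly filter changes and take routine bottle samples for quality assurance.

Describe the result as apparent net removal. Your single, steady river makes the two-source assumption reasonable, but the curve cannot distinguish denitrification from uptake by plants and algae. To turn the deficit into a rate, you will also need river discharge or an estimate of residence time.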